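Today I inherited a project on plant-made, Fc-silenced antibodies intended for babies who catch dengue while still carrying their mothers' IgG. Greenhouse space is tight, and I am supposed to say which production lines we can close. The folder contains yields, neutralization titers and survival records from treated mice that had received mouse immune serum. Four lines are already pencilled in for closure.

These babies carry human antibodies, yet our products were judged against a mouse repertoire. Since protection probably involves competition, changing the serum could rescue those four lines. I will obtain sera from at least two women previously infected once, with a serotype different from our challenge. At each serum's enhancement peak in K562 cells, I will calculate treated infection divided by serum-only infection, a better guide across epitopes than our titers. Evidence for this is slim, so closures must await mouse protection tests using those women's sera.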